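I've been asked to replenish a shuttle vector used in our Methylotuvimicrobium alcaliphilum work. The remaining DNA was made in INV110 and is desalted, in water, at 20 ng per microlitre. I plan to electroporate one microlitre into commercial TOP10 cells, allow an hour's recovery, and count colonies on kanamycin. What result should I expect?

Arcing is the usual fear, but this DNA is desalted.

The vector is changing hosts, and it lacks the Dam and Dcm marks that its next host uses. Missing methylation can be fatal to incoming DNA when the recipient has a defence that attacks unmarked sites. That may be why DNA from Dcm⁻ hosts fails in M. alcaliphilum. Today's recipient, however, is TOP10, which lacks the EcoKI restriction system and doesn't cut DNA for want of Dam or Dcm marks.

I therefore expect plenty of colonies. The requirement for DNA from Dam⁺ Dcm⁺ E. coli applies to electroporating the methanotroph, as does the separate concern that its native plasmid hinders IncP vectors. For this job I'll use the tube as it is, plate a couple of dilutions, and pick a colony for the new stock.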